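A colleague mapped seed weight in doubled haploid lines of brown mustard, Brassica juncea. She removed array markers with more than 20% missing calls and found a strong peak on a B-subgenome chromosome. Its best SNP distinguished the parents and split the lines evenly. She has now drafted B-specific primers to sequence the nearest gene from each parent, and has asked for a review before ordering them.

First establish that both parents have the B copy. Restore the discarded markers, sort them by physical position, and look for neighbours failing together in one parent and the same half of the lines. Then Sanger sequence a product amplified from both subgenomes, spanning bases that distinguish them. Double peaks indicate both copies, while A-only peaks suggest that B is gone. Her SNP cannot settle this, because its probe may read the A homoeologue as a second allele and still segregate evenly. Her specific primers would then give only an ambiguous empty lane.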